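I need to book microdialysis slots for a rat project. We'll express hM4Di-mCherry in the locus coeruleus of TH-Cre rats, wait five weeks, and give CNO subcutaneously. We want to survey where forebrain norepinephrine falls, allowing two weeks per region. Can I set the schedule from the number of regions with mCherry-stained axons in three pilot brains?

Your site list would come from seeing where one tagged protein ends up. Such a protein need not fill the whole neuron, whereas suppressing firing at the soma can affect every branch. You could therefore book too few slots and never sample regions where norepinephrine falls.

In mouse ventral tegmental neurons, hM4Di-mCherry can reveal less of the projection field than unfused mCherry, even after immunostaining, probably because of how the receptor is trafficked. Sparse label there doesn't establish that an output is beyond the reach of systemic CNO. For rat locus coeruleus this is only a suspicion, but your pilot can test it.

Co-express a cell-filling GFP in those three rats, confirm that both labels occupy similar cell bodies, and stain for each in the same forebrain sections. If the maps agree, keep your list. If GFP reaches additional regions, add two weeks for each before you book.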